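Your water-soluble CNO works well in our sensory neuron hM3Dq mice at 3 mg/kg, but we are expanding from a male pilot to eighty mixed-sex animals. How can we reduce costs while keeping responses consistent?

I would stay with the same CNO, buy one lot for the whole study, and save money by reducing waste. At 3 mg/kg, a 25 g mouse needs 75 µg, so dosing all eighty takes only 6 mg. Ten sessions would need about 75 mg including overage, and less if some animals receive only vehicle. Ask for a bulk quote on that basis, since larger packs are usually cheaper per milligram.

Check your driver before dosing any females. If it is Piezo2-Cre crossed to an hM3Dq line, do not give them CNO, since 1 to 3 mg/kg can kill them, possibly by activating lung afferents. Much lower or intrathecal doses can still impair breathing, and males cannot establish a safe dose. Instead, inject a Cre-dependent hM3Dq AAV into the target tissue of Cre-only mice and pilot both sexes, with males as positive controls because females may respond less. Females with other drivers generally tolerate ordinary doses.

Discarded solution is often the biggest avoidable cost. Make a concentrated stock, such as 3 mg/mL in sterile water, filter it, and freeze single-session aliquots at -20°C, protected from light, for up to about a month or as the datasheet specifies. Dilute to 0.3 mg/mL in saline on the day, check for precipitate, and inject 10 mL/kg using low dead space syringes. Keep the remaining powder desiccated. Also record whether your pilot dose was calculated as salt or free base, because 3 mg of the dihydrochloride contains about 2.5 mg of CNO.

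If you have ruled out that cross and plan many sessions, compare vehicle, 1 and 3 mg/kg in about four to six mice of each sex, in counterbalanced order at least 48 hours apart. If 1 mg/kg gives the same response, you cut consumption by two thirds and reduce off-target effects from conversion to clozapine. For only a few sessions, that comparison will cost more than it saves, so keep 3 mg/kg and confirm it in your first females.

For consistency, dose by current weight, fix the time of day and the interval before testing, and balance sex and treatment within each batch. Keep DREADD-negative littermates receiving CNO, and include sex in the analysis.

Deschloroclozapine at around 0.1 mg/kg is a good alternative if you need faster onset or months of dosing, but it would need its own pilot and controls. For this cohort, repeating experiments would probably cost more than all the CNO, so I wouldn't switch on price alone.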